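A blood analyst would naturally assume that harder centrifugation gives cleaner plasma. Moderate spins do remove platelets that inflate readings of the lipid sphingosine 1-phosphate. Longer, harder spins raise the reading slightly again, possibly because squeezed red cells release their own supply. A helpful treatment can be overdone.

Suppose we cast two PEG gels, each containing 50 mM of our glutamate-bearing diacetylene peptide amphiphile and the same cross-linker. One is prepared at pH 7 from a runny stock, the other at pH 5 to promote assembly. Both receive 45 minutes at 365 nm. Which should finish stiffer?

Acidification corresponds to the harder spin, although the mechanisms are unrelated. Expect the acidic gel to finish roughly half as stiff, so adopting it would understate the reinforcement available. Suppressing this peptide's charge reduces polymerization, probably by disturbing the packing that the reaction requires. The runny neutral stock is the better starting material.

1. Dissolve the amphiphile at pH 7 without added salt, and leave it liquid.
2. Irradiate 5 mM samples at pH 5, 7 and 9, recording spectra for up to an hour.
3. Select the pH by absorbance integrated from 400 to 700 nm, and adjust all components to it before mixing.
4. Confirm reinforcement by measuring modulus before and after irradiation, at 0.1% strain and 1 Hz.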